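Stocks chosen for one property also carry others, whose effects are easily mistaken for experimental results.

The stock-center ceh-17 mutant of the worm C. elegans sleeps about normally around moulting, so the gene looks dispensable. Crossing it to wild type uncovers a sleep deficit. Something else in the stock, possibly a mutation in fln-2, conceals the defect.

Likewise, E. coli K-12 makes no O-antigen surface sugar and seems an empty host for attaching foreign sugars to proteins. Yet its leftover O-antigen genes can leave most of the protein unmodified, possibly by competing for precursors. In both cases, an unexamined part of the genome decides the outcome.

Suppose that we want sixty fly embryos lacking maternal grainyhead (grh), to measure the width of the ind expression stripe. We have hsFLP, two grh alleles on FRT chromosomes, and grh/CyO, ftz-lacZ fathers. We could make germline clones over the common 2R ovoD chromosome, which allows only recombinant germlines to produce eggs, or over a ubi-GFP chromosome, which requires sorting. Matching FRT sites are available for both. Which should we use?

Selection looks more economical, but it brings in a whole engineered chromosome, trusted to do nothing except block egg production. Like the worm and bacterial stocks, it does more. The common 2R ovoD chromosome is lethal over grh alleles, probably because its transgene disrupts grh. The intended mothers never emerge, and the heat shock might be blamed. Outcrossing, which cleans up the worm, is unlikely to help when the useful insertion is itself the suspect.

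Choose GFP. Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males, and heat-shock the larvae at 37°C for one to two hours on two consecutive days. Mate non-Curly virgin daughters to the GFP-free fathers, and hand-pick GFP-negative embryos before fixing. Half should inherit ftz-lacZ, but it may go undetected without maternal grh. If too few stain, validate another marker or report zygotic genotype as unknown.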